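An analysis cannot warn you about a choice that it never varies. Its internal checks may all pass while that choice decides the answer.

Take the chemists who calculate magnetic shielding to classify rings in excited hydrocarbons. A popular method makes certain rings look more antiaromatic than a more elaborate method does. The reason isn't established, and the usual check on electron spin gives no hint of it. You find out by changing methods.

Or take biologists choosing among reconstructions of an organism's RNA. One quality measure favours completeness, while another favours accuracy and little repetition, and they put the candidates in almost opposite orders. You could recalculate either measure all day without learning how fragile your winner was.

Both conclusions owe their apparent security to something held still. Now let's turn to the brain.

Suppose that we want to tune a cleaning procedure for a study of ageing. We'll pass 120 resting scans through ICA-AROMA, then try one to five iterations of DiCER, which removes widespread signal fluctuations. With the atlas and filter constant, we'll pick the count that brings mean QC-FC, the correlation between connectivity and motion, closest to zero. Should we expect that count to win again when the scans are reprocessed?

What did we hold still? All five candidates descend from one ICA decomposition per person, our counterpart to the single shielding method or quality measure. But ICA begins at random, so we needn't even switch methods to get another answer. Our winner may have landed near zero by chance, and could lose next time.

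You might hope that 120 people would average this away. They don't, and DiCER makes it larger, because it builds its regressors from whatever AROMA leaves. Identical scans can give mean scores about 0.1 apart, on opposite sides of zero.

So run the ICA about ten times with different seeds, and carry each repetition through every later step at every iteration count. Check distance dependence and preserved signal too, since extra cleaning can worsen both. Report the mean and range for each count, and where a rival falls inside the leader's range, call their order run-dependent.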